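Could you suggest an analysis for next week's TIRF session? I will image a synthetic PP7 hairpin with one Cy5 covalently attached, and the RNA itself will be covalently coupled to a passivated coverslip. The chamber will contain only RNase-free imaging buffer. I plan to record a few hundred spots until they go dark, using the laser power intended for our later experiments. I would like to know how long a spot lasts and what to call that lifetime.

Treat it as an ordinary photobleaching measurement. Disappearance needs more careful interpretation when the label rides on a binding partner: PP7 coat protein, for example, leaves a single loop within seconds in U-2 OS cells despite tight binding. Your dye is covalently joined to an immobilised RNA, so there is no partner to dissociate and no reason for a weaker-loop control.

Count reversible dark spells as blinking and permanent single-step losses as bleaching. Fit the survival curve, allowing for spots that outlast the movie, and report the bleaching lifetime at that power in that buffer.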